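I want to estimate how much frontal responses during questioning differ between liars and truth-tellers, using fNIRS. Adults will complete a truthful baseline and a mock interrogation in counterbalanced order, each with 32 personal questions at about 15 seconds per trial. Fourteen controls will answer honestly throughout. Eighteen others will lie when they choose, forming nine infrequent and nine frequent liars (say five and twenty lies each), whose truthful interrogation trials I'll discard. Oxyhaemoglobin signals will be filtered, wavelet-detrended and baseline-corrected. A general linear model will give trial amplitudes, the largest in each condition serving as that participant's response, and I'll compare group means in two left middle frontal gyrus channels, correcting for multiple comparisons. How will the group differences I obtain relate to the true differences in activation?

I'll go through what each step does besides its intended job. The optodes also record scalp blood flow and speech movement, which could be greater during lying. Filtering and detrending reduce spikes and drift, while baseline correction can carry over some of the previous response at 15-second spacing. Still, everyone speaks and gets the same processing, so I have no strong reason to expect one group to be much noisier.

Discarding truthful trials looks harmless, but it leaves five, twenty and 32 trials for infrequent liars, frequent liars and controls. Taking the largest then rewards whoever has more draws. For independent, roughly normal amplitudes, those maxima average about 1.16, 1.87 and 2.07 within-person standard deviations above the mean. Even with identical activation and noise, infrequent liars would fall about 0.9 standard deviations below controls and 0.7 below frequent liars.

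Is that enough to matter? Single-trial fNIRS variability often rivals or exceeds the condition effect, so I think it is. Subtracting the truthful baseline won't help, because everyone has 32 trials there, and multiple-comparison correction doesn't remove bias.

I therefore expect your liar-minus-control differences to be biased downward, strongly for infrequent liars and mildly for frequent ones. A real increase could shrink, vanish or reverse, and a spurious effect of lying frequency could appear. I'd use mean amplitudes, one GLM coefficient per condition, or a trial-level mixed model. If you need maxima, repeatedly subsample the same number of trials from every participant and condition, then average those maxima.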